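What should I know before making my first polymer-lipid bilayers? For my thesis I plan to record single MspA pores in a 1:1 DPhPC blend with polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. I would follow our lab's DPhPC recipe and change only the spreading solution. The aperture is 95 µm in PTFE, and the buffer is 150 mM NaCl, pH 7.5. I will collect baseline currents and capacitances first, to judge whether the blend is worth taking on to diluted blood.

A quick trial could wrongly tell you that the polymer makes bad membranes. If your recipe pretreats the aperture with hexadecane/silicone oil (1:1, 2% v/v in pentane), the blend will leak while DPhPC seals nicely. The same blend is tight enough for single pores when the pretreatment is 4% hexadecane alone, so do this:

1. Use a film and chamber free of silicone residue. Traces may not matter, but the precaution is cheap, and good DPhPC seals do not show that residue is absent.
2. Put one drop of 4% v/v hexadecane in pentane on the aperture, with no silicone oil.
3. Wait about two minutes for the pentane to evaporate.
4. Form the bilayer from the 1:1 w/w blend at 5 mg/mL in pentane.
5. Before adding MspA, aim for a leak under 0.1 nS, or 10 pA at 100 mV, and check capacitance to exclude an oil plug. If it leaks, retry with a new film and cleaned chamber, alongside a DPhPC control.

Why the mixture fails is unsettled. Silicone itself might disturb the seal. However, the mixture also contains only a quarter as much hexadecane, which might be too little for the hybrid. Your procedure stays the same under either explanation.

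If you are curious, remake the mixture with pentane in place of its silicone, leaving 1% hexadecane, and try it on several clean films. Consistent seals would point to silicone. Leaks would point to a shortage of hexadecane, although they would not clear silicone.

Once you move to 25% blood, expect no more than about ten minutes of recording even with the right pretreatment. A well-sealed membrane that fails around then simply needs replacing with the same oil. Leave the lab's DPhPC recipe as it is, and use 4% hexadecane alone for all your hybrids.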